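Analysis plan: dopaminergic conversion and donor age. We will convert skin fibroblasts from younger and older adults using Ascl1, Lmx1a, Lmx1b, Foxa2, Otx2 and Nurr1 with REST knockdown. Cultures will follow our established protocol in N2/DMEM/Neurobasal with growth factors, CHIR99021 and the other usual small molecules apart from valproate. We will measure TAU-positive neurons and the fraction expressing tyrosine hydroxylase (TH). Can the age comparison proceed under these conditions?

Decision on medium. The comparison will proceed as written. A conversion cocktail does hold back TH in human stem-cell-derived glial progenitors given Ascl1, Lmx1a, Nurr1 and REST knockdown. Those cells do far better in B27/Neurobasal with the cocktail removed.

Our cells are adult fibroblasts on the six-factor protocol. In this setting, removing the whole cocktail sharply reduces neuron yield, and removing CHIR99021 lowers the TH fraction. N2/DMEM/Neurobasal with only valproate omitted gives about twice the TH fraction of standard medium, and it is already what we use. The contrast with progenitors might arise from the starting cell or from differences in factors, vectors and timing. Under either explanation, our cells on our protocol should keep their small molecules.

Procedure and analysis.

1. We will plate all donors at the same density and comparable passage, with both age groups represented in every run.

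2. We will use common virus and medium lots, following the established feeding schedule with CHIR99021 included.

3. We will fix all cultures at the protocol's usual endpoint and stain for nuclei, TAU and TH.

4. An analyst blinded to age will apply the same thresholds to every image and count TAU-positive and double-positive cells per well.

5. We will calculate neuron yield as TAU-positive cells divided by cells plated, and TH fraction as double-positive cells divided by TAU-positive cells. We will also report TH-positive neurons per well.

6. We will average replicate wells within each donor and estimate the difference between age groups with a confidence interval, treating the donor as the independent unit and accounting for run.

Scope. Dopamine release remains undetectable with this fibroblast protocol, so our conclusions will concern neuron production and TH expression. Those are the outcomes the study asks about, and we will begin conversions in the existing medium.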